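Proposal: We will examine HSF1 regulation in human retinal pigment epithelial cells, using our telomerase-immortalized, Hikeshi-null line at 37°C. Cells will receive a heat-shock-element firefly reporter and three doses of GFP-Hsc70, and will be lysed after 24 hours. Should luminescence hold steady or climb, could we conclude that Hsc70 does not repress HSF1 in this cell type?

Review: The inference assumes that a protein, once expressed, meets its target. Where the two begin in different compartments, a negative result may reflect only a failure of transport. Macrophages can contain plenty of the channel CALHM6 yet show no ATP release attributable to it when calcium is removed, probably because it has not reached the cell surface.

Here the destination is the nucleus, where most HSF1 resides, and your line lacks the carrier that takes Hsc70 there. You could dismiss a working repressor, or even call it an activator. In HeLa cells without Hikeshi, extra Hsc70 fails to compensate and drives luminescence upward. One untested explanation is that it prolongs the life of firefly luciferase, a client that shares the cytoplasm with it. I suspect your line will behave similarly, though the direction needs measuring.

Please base the test on Hsc70 bearing a classical nuclear localization signal, and restore Hikeshi as an independent rescue. Keep your present construct as a control, and image both. At each dose, divide the reporter reading by that of the same luciferase expressed constitutively in parallel wells. Finally, add qPCR for HSPA1A, DNAJB1 and HSPH1, which should fall with the light if repression is real.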